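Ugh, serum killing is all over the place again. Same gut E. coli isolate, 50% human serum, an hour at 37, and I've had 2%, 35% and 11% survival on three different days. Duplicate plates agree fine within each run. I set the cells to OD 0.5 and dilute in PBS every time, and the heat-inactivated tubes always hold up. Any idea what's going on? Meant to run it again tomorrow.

My best bet is growth phase, since the same OD can hide very different cultures. Your duplicates and heated controls largely clear the plating.

1. Standardise the culture. Dilute an overnight 1:100, harvest at OD 0.5 rather than adjusting to it, wash, and use within 15 minutes.
2. Complement may vary with handling. Use single-use aliquots of one lot from -80°C, thawed on ice.
3. Plain PBS lacks calcium and magnesium, which can make killing more marginal. Add 0.15 mM and 0.5 mM respectively.

Tomorrow, test two independent cultures against two serum aliquots, with time-zero counts. Differences that follow the culture implicate the cells, and those that follow the aliquot implicate the serum. If scatter persists, sample at 30, 60 and 120 minutes and compare log kill, as one hour may fall on the steep part of the curve.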